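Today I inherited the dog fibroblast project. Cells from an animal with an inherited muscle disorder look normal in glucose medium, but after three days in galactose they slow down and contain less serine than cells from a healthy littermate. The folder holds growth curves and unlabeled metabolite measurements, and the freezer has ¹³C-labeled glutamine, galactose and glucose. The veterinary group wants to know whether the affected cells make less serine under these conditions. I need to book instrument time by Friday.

What I need first is strong label in the precursor, 3-phosphoglycerate (3-PG). Glutamine puts little there even over days, and galactose enters glycolysis slowly. Changing the medium would also disturb the cultures. But the tracer need not be the growth sugar, since a defect built up over days can survive minutes of glucose.

So I will grow both lines in unlabeled galactose for 72 hours, matching cell numbers at harvest, then spike concentrated [U-¹³C₆]glucose into the existing medium without washing. A pilot will find the lowest dose that labels 3-PG well. I will quench separate triplicate wells at 10 and 30 minutes.

For 3-PG, phosphoserine and serine, I will correct for natural abundance and calculate M+3 divided by the sum of M+0 through M+3. Strong, similar 3-PG labeling with lower product labeling would indicate a downstream block.

The evidence for this approach is narrow, and glucose could reverse some defects within minutes, so I will check pool sizes in unpulsed wells too. My report will describe how the cells route new glucose, without claiming absolute flux on galactose.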